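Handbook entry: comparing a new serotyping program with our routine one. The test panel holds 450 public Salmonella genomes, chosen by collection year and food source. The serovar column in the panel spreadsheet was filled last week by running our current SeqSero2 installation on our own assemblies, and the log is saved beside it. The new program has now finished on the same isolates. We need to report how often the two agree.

1. Check where the comparison column came from. Calls copied from a database can differ systematically from a local run of the same program, making a second tool appear worse. Such calls need a local rerun, with antigen-gene trees and genome clustering to settle conflicts. This column already comes from our own run, and stored serovars played no part in choosing the panel, so use it as it stands.

2. Join the two outputs by accession and standardise serovar spellings, so that formatting differences are not counted as disagreements.

3. Divide matching calls by isolates compared. This is the agreement figure requested. State how incomplete antigen formulas and probable mixtures were counted, because neither is a simple conflict between two names.

4. List the remaining disagreements by serovar pair, so that readers can see where the programs differ.

5. Report the result as concordance, because both programs make predictions and neither has been checked against antisera here. Include the versions and settings so that others can repeat the comparison.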